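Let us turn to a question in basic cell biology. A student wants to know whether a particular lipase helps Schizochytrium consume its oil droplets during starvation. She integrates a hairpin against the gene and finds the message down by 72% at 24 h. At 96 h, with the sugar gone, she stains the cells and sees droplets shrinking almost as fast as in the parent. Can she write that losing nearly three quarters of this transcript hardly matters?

Lower that 72% before you use it to interpret anything on day four. Take off twenty points and you have 52%. Alternatively, divide by 1.2 and you have 60%. Her cells may well have had almost half their normal message when she looked at them, and that could be plenty.

Why mark it down? Hairpin silencing in Schizochytrium wears off as the culture ages. You may object that she used a promoter with constant native output, or that starving cells barely divide and so should keep their silencing complexes. Neither is a safeguard. One candidate explanation is that the organism has no RNA-dependent RNA polymerase to reinforce the signal. Providing that enzyme improves knockdown at 96 h by something like 20%, and our two calculations are simply the absolute and relative readings of that figure.

Please treat them as rough guides for this host alone. The mechanism is unproven, and some hairpins lose very little. To settle her question, she should extract RNA from both strains at the hour she stains them, using three independent transformants.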